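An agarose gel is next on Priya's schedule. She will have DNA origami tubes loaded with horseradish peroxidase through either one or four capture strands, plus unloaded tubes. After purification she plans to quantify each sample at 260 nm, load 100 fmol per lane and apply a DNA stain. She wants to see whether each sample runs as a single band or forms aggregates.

Origami concentration is a poor guide when the goal is to match free HRP activity. Loaded structures may be far more or far less active, labs disagree, and the ratio needs measuring locally.

Priya, however, is staining DNA. The amount she needs in a lane depends only on the number of tubes, which her absorbance reading supplies. A tube shows up whether its enzyme is fast, slow or missing, so an activity calibration would have no bearing on her loading. She should run the gel with 100 fmol in every lane.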